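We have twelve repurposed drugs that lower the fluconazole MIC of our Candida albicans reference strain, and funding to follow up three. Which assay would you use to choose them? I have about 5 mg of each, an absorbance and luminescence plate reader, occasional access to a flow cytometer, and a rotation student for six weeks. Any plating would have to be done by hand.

I'd choose on killing at 72 hours, using a miniature survival assay, because a lower MIC doesn't tell you whether the combination is fungicidal. Combinations that tie at 24 hours can separate later as survivors regrow.

- Run 96-well checkerboards in MOPS-buffered RPMI at 35 °C, with 10^5 cells/ml in 200 µl. This needs well under 5 mg.
- At 24, 48 and 72 hours, read absorbance, resuspend and spot 5 µl onto YPD with a multichannel, even from wells that seemed cleared.
- Count washed cells from the best five combinations at 72 hours in three independent runs, alongside single drugs and the starting inoculum.

Favour the lowest 72-hour counts at clinically achievable concentrations, then confirm in a resistant isolate. If nothing kills, rank by suppression of trailing growth at 72 hours.

ATP luminescence is quicker for triage, and propidium iodide cytometry suits questions about membrane damage, but azoles can distort both, so let colonies decide.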